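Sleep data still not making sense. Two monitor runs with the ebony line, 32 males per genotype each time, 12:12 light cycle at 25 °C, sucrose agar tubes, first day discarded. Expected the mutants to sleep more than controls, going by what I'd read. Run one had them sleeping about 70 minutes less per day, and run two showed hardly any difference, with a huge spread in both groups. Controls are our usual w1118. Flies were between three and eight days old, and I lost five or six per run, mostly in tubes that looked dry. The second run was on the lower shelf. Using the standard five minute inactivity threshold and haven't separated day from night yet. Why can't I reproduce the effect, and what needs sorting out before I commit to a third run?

The likeliest problem is your control. w1118 differs from the ebony line in genetic background and eye pigment, either of which can shift sleep as much as the effect you want. Drying tubes and the shelf change probably added the disagreement between runs.

1. Reanalyse first. Plot individual traces, remove dead and dying flies, which score as sleepers, and split day from night. Ebony mutants can have disturbed activity rhythms, so totals may hide opposing changes. Keep the five minute threshold, and check the published allele, sex and lighting.
2. Match backgrounds. Backcross ebony to a red-eyed wild type for at least five generations, reselecting dark flies, and use that strain as the control. For a quicker check, compare homozygous and heterozygous siblings.
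3. Stop the drying. Use fresh 5% sucrose, 2% agar, seal the food ends with wax and hold humidity near 60%. Aim for no more than one or two deaths.
4. Use one shelf, log its light and temperature, and interleave genotypes within monitors. If outliers in your existing data cluster by position, suspect the environment.
5. Use males aged three to five days, reared at equal density, with two days to recover from CO2 and settle before recording for at least three.

If two clean, matched runs still show no increase, the effect may not hold for your allele or conditions.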